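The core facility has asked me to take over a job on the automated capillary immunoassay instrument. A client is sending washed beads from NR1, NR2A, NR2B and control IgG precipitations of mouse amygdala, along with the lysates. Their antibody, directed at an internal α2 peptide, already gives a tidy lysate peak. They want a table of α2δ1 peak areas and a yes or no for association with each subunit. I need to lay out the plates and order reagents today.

A capillary peak still depends on antibody recognition. Each subunit may hold a differently modified pool of α2δ1, and their antibody could see the lysate and the NR2A pool while overlooking the others. I would then be reporting selectivity that isn't there. So the essential purchases are an α2 N-terminal antibody for scoring and a δ1 antibody for confirmation.

First I'll check both on lysate in this instrument. Then I'll set aside some beads, elute the rest with reductant, and run every eluate against all three antibodies in separate capillaries. Each antibody gets input and IgG controls, and I'll verify the baits too.

My separation ranges must cover α2, 140–150 kDa on gels, and δ1, about 17 kDa without sugars. Apparent sizes may differ in capillaries. If δ1 is troublesome, I'll use a gradient gel and 0.2 µm PVDF. The secondaries must avoid comigrating IgG chains.

The spare beads get 10 minutes at 100°C in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. After cooling, I'll bring octylthioglucoside to 0.65% and incubate for 18 hours at 37°C with and without PNGase F. I'll blot these with both α2 antibodies, expecting digested α2 near 100 kDa. Sugar masking is unproven and the discrepancy thinly documented. A shift only shows glycosylation, whereas a restored internal signal would support masking.

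I'll inspect entire traces and list anything around 75 kDa separately as possible α2 breakdown. For each precipitate, I'll calculate internal area divided by N-terminal area from unsaturated peaks. If that varies, I'll rerun at matched N-terminal signals to rule out simple sensitivity.

A yes requires N-terminal and δ1 peaks reproducibly above IgG, even with a flat internal trace. "Not detected" requires three negative probes and good bait recovery. NR2 without NR1 would send me back to check, since assembled receptors contain NR1.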